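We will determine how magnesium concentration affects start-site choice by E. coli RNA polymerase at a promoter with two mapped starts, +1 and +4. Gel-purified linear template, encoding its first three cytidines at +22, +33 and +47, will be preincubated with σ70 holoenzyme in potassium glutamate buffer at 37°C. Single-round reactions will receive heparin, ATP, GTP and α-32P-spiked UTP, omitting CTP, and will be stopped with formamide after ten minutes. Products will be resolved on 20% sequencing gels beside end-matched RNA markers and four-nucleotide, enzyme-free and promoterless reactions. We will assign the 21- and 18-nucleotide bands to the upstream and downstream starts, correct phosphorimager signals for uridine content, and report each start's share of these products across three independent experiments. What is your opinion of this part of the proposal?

Without CTP, polymerases from both starts should halt after position +21, giving 21 nucleotides from +1 and 18 from +4. The assignment would mislead if magnesium moved RNA from one band into the other, or selectively removed one product, while the markers and controls still looked normal.

Readthrough is the obvious possibility, since trace CTP or magnesium-dependent misincorporation can carry polymerase past a halt during ten minutes. Here, escaped complexes would next stop before +33, giving 32 and 29 nucleotides, and then before +47, giving 46 and 43. None overlaps a scored band, nor would the 22- and 19-nucleotide products of a single misincorporation. Both kinds of complex also halt at the same template position with the same RNA-DNA hybrid, so they should escape at similar rates and leave the ratio largely intact.

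Transcript cleavage could be better hidden, because removing three nucleotides from the longer RNA would mimic the shorter one, and magnesium promotes that reaction. However, intrinsic cleavage is slow near neutral pH, and the ATP, GTP and UTP present allow shortened RNA to extend back to the halt. Abortive products are generally shorter than 18 nucleotides. Substantial slippage during initiation should produce extra bands or ladders that a 20% gel would expose, while end-matched markers account for the effect of terminal phosphates on mobility.

Quantification is also well protected. Heparin limits each polymerase to one productive round, uridine correction removes the longer transcript's labelling advantage, and the promoterless reaction tests for nonspecific initiation. Magnesium might affect promoter escape differently at the two starts, but the reported quantity is each start's share of these productive transcripts, which is what the bands measure. The four-nucleotide reaction further shows whether the bands depend on withholding CTP.

The risk of a false shift in start-site usage appears low, chiefly because both products share one halt and the later cytidines place readthrough well away from them. With fairly high confidence, this part should go ahead as planned.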